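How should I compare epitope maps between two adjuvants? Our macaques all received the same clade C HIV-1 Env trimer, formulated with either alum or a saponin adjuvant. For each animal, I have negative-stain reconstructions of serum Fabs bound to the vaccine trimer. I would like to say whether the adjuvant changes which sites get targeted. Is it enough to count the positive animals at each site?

Collect a second set of maps first. Antibodies, especially against conserved gp41 sites, can go unseen on the vaccine trimer yet appear on a related one, so your counts could confuse detectability with elicitation. Pick another native-like clade C trimer that the sera recognize, and prepare separate complexes for all animals under identical conditions. Count a site when either probe shows it, then compare adjuvants on each probe and on the combined calls. How often responses get missed is poorly established, so check any decisive negative by competition ELISA.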